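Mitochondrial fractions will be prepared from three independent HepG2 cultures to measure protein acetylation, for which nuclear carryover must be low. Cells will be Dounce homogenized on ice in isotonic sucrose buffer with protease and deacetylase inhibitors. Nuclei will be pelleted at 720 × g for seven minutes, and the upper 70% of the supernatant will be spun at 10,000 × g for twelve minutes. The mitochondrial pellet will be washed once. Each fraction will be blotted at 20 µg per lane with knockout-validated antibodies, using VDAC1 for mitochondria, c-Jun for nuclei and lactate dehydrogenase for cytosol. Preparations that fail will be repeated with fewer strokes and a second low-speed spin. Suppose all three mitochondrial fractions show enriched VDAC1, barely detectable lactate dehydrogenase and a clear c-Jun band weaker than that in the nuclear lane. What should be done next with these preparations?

Enriched VDAC1 shows that mitochondria were recovered, and barely detectable lactate dehydrogenase indicates that little soluble cytosol survived the wash. Knockout validation makes antibody cross-reaction an unlikely source of the c-Jun band. The low-speed spin should remove most intact nuclei, and taking only the upper 70% of the supernatant limits disturbance of that pellet, although fragments of broken nuclei could remain.

Does c-Jun measure those fragments? A marker can stand for a compartment only if it stays with that compartment and is absent from the one being tested. Although c-Jun is predominantly nuclear, it is a regulated transcription factor that exchanges on and off DNA. It can escape during homogenization and associate with other material, and a mitochondria-associated pool in these cells cannot be assumed absent. Low lactate dehydrogenase would not exclude protein bound to the organelles. Knockout validation establishes the band's identity without explaining how it arrived.

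Nor does the weaker signal supply a contamination percentage, since 20 µg represents a different share of each fraction. Its appearance in all three preparations fits either consistent carryover or consistent association with mitochondria.

The distinction matters because histones are abundant and heavily acetylated, so real chromatin contamination could distort the measurement. If c-Jun is present independently of chromatin, however, fewer strokes and another spin would reduce mitochondrial yield while perhaps leaving the band unchanged. Three sound preparations would be discarded, and their replacements could fail for the same reason. The present blot cannot say with confidence which situation applies, but a small aliquot can largely resolve it.

The preparations should be kept frozen while aliquots are blotted for histone H3 and lamin B1, which track chromatin and the nuclear lamina, against a dilution series of the nuclear fraction. If both are acceptably low, acetylation analysis should proceed despite the c-Jun band. Only preparations with substantial signal from these markers need to be remade.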